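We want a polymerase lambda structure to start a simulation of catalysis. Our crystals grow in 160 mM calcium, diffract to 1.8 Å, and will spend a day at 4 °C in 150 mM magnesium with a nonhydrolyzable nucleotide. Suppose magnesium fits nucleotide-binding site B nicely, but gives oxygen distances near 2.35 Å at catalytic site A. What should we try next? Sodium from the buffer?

Coordinate error is the usual suspect, but at 1.8 Å it is unlikely to stretch a whole well-ordered coordination shell that far.

I would question the assumption that changing the bath has changed everything bound inside the crystal. Neighbouring sites need not exchange together, so candidates drawn only from the final solution may omit the real occupant. Your omitted candidate is calcium, which shares sodium's distances of about 2.3–2.5 Å. Sodium would appear to cure the geometry, and you could start your simulation with the wrong ion and the wrong charge.

For unknown reasons, site A in such crystals can stay roughly 70–80% calcium while site B becomes entirely magnesium. Even substantial product with a reactive nucleotide wouldn't demonstrate exchange. That figure rests on little evidence, so use it only as a starting point.

Try 0.7 calcium and 0.3 magnesium next. Refine them independently of site B, with their sum at most one and B-factors near those of the coordinating atoms, then repeat from other starting values. Sodium has 10 electrons to calcium's 18, so accept it only if it leaves neither positive difference density nor an unusually low B-factor.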